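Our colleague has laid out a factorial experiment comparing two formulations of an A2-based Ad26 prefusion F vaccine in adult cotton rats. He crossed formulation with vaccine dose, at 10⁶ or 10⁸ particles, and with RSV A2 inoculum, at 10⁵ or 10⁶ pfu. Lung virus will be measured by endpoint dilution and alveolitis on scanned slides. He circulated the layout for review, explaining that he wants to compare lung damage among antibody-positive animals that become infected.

Replace the inoculum factor with a single challenge of 10⁵ pfu of RSV B Wash 18537, and move most animals to vaccine doses of 2×10⁵ to 6×10⁵ particles. As drawn, the design will leave the intended comparison almost empty, whichever instrument reads the lungs. Nearly any rat that seroconverts resists matched lung infection, including at 10⁶ pfu. The larger inoculum also tends to raise alveolitis regardless of vaccination.

Make the two changes together. Low doses with A2 mostly yield protected responders and infected nonresponders, while B challenge after 10⁶ particles or more meets strong cross-protection.

Favor the lower end of the window, and expect only about half the animals to qualify even there. Because the window comes from one vaccine and one B strain, pilot each formulation in two- to threefold steps for roughly 75% seroconversion. Group size is the required number of seropositive, infected rats divided by their pilot fraction, plus spares. Compare that subgroup with mock, prior-infection and formalin-inactivated vaccine controls, and retain a protective-dose arm, since pathology can occur without culturable virus.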